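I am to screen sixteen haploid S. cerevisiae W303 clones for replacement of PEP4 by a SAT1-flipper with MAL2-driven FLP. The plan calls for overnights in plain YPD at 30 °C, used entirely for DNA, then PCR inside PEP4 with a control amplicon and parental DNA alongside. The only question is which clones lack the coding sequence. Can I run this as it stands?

These cultures carry an enzyme that is only nominally off, and repression seldom reaches zero. Bacterial T7 promoters, for instance, keep firing even with saturating repressor. MAL2 leaks on glucose in this yeast, which is probably why flipper strains grow poorly in nourseothricin broth and belong on selective plates when the marker must be kept.

So some of my cells may well lose the cassette. To mislead me, that would have to cut the yield or change the PCR answer. With no drug present, those cells will grow. Excision can't bring PEP4 back, and it can't remove PEP4 from a clone whose locus was never replaced. The answer is the same with or without the cassette, so I'll set up the overnights and score the PCR as planned.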